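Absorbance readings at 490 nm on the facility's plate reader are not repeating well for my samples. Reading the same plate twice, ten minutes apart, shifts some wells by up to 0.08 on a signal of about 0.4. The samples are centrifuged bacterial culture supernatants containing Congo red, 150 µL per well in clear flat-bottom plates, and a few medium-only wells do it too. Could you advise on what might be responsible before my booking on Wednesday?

My best bet is bubbles forming or popping between reads, since medium-only wells shift too. Let samples reach room temperature, reverse pipette, and spin the plate at about 500 × g for a minute. Read without the lid, which can fog.

The next candidate is settling dye precipitate, if those medium wells also contain Congo red. Spin samples and blanks at 15,000 × g for five minutes and transfer only the upper liquid. Before Wednesday, fill a mock plate and inspect it for bubbles or red specks.

At the reader, add a 750 nm measurement, where the dye barely absorbs. Shifts at both wavelengths indicate bubbles, particles or condensation. If clean, bubble-free wells of food colouring also jump, ask the facility to check the lamp and plate alignment.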